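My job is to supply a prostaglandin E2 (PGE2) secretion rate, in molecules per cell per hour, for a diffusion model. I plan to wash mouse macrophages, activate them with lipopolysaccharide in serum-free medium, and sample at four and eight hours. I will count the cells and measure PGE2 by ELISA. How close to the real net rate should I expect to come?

Most people would worry about prostaglandins arriving in the serum, but these washed cells will have none. What concerns me is that I am translating a bulk response into a count of one kind of molecule. If other substances add to the response, my count rises, and subtracting a baseline removes only what the baseline contains.

Materials chemists meet this when they burn a polyamine coating off carbon nanotubes and call the lost weight polymer. The coated tubes probably burn too, which a bare-tube control fails to reproduce.

For me, the extra would be related lipids accumulating alongside PGE2. Subtracting the four-hour reading leaves whatever is made afterwards, so I expect any such error to make the rate too high. The model would then spread effective PGE2 concentrations too far from each cell.

A PGE2 ELISA can read notably above mass spectrometry in activated macrophage supernatants, probably because it detects other cyclooxygenase products. The evidence across laboratories is inconsistent, so I must measure the gap myself. At both times I will freeze paired aliquots, one for ELISA and one for liquid chromatography with tandem mass spectrometry. The second gets 2–3 ng/mL deuterated PGE2-d4 before extraction and a separation that resolves PGD2. Those concentrations will go into the model.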